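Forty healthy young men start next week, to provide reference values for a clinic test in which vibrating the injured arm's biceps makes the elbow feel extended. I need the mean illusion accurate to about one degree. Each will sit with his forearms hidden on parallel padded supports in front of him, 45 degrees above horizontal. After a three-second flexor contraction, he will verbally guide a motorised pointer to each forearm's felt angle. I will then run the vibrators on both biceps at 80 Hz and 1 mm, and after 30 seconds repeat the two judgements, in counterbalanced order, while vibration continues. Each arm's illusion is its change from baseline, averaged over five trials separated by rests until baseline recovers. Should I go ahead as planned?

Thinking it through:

The illusion begins in biceps muscle spindles, whose firing under vibration is read as muscle lengthening. Vibration at 80 Hz and 1 mm drives them effectively. Their sensitivity depends on recent contraction and movement, which could shift the baseline between trials, but the flexor contraction takes up slack in a consistent way, and resting until baseline recovers limits carryover. Counterbalancing spreads any drift between the first and second judgements evenly across the arms.

The signals then reach the brain, where the two arms are not processed independently. Felt elbow position draws partly on the opposite arm, and the difference between their signals is particularly informative when the forearms are hidden and side by side. In the clinic, vibrating only the injured arm creates such a difference. Vibrating both raises their input together and largely removes it. The study would therefore measure each arm's response with a contribution from the other vibrator included. Using a verbally guided pointer avoids relying on a vibrated arm as the indicator, but does not remove this interaction. Subtracting baseline cannot remove it either, because it arises only during vibration.

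Its size is uncertain, but the tolerance is tight. For an illustrative illusion of ten degrees, a 20% change would produce two degrees of bias, twice the allowance. With no single-arm trials, the data could neither reveal nor correct it.

Sampling error is more manageable. With forty men, the 95% margin is about 0.32 times the standard deviation between participants, so the target is met if that deviation is around three degrees or less. The results will show whether this holds, whereas more participants would do nothing to reduce bias.

The protocol should change before next week, because there is a substantial risk that bilateral values will not transfer to the clinic test. Vibrate one biceps at a time, with the other arm resting as it does for patients, and counterbalance which side goes first. The remaining procedure can stay.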